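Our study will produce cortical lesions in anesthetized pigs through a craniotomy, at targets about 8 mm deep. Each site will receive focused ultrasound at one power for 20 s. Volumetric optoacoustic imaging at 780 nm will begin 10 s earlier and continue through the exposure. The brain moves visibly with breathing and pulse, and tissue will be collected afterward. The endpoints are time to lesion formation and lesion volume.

Both endpoints will rest on signal loss during ongoing sonication. We will not segment by peak enhancement, because coagulated brain probably admits less light and can finish with less gain than the tissue around it.

Voxels will be expressed as percentage change from their baseline median, omitting any that decrease from switch-on. We will average them in 0.5 mm shells centered on the focus, using r = √(x² + y² + (z/h)²), where z is the beam direction and h the axial-to-lateral focal ratio. Probable onset will be the time the central trace turns down.

Motion could spoil an exponential heating fit even in intact tissue. We will therefore flag shells that rise above noise and then show a minimum derivative below −5% per second before switch-off. Volume will be reported as (4/3)πhr³ at the inner and outer limits of the outermost flagged shell.

This threshold has very little supporting evidence, and findings on the downturn are mixed among laboratories. The analyst must calibrate it against histology, confirm flat traces in unsonicated cortex, and note vessels that could distort the ellipsoid.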